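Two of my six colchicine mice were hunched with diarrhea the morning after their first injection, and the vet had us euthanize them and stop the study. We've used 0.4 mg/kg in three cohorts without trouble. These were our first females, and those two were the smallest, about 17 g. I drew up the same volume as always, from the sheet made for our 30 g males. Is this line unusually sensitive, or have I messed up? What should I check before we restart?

This looks like a dosing error rather than a sensitive line. A volume that gives a 30 g male 0.4 mg/kg gives a 17 g female about 0.7 mg/kg, nearly 1.8 times the intended dose. Colchicine has a narrow safety margin, and diarrhea and hunching are typical of toxicity. Females could also be more sensitive, but you don't need that to explain what happened.

Tell the vet now, because the other four were probably overdosed too (a 20 g mouse got 0.6 mg/kg). Signs can be delayed, so if they are still alive, agree on checks at least twice daily for several days, with weights, warmth, wet food and fluids as advised. Keep them out of your flux dataset.

Before restarting, calculate what each mouse actually received, and check the stock's weighing and dilution records, since a second error could be hiding behind the first. Confirm that the vehicle mice stayed well. If the two carcasses were kept, a necropsy can exclude gut puncture, which is easier to cause in small animals.

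Then replace the sheet with one that calculates volume from each day's weight. A 0.04 mg/mL solution in sterile saline, given at 10 µL per gram, delivers 0.4 mg/kg, so a 17 g mouse gets 170 µL and a 30 g mouse gets 300 µL. Make it fresh, protect it from light, and have someone else check the arithmetic.

Send the vet and your animal ethics committee the cause and the fix, and propose a pilot in two or three females at a true 0.4 mg/kg. Agree on stopping criteria beforehand, and withhold the second injection from any mouse with diarrhea, hunching or marked weight loss. If correctly dosed females still become ill, try 0.2 to 0.3 mg/kg and confirm that LC3-II still accumulates, or switch to leupeptin. An occasional fixed-volume shortcut is an easy habit to inherit, so check the lab's other dosing sheets too.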